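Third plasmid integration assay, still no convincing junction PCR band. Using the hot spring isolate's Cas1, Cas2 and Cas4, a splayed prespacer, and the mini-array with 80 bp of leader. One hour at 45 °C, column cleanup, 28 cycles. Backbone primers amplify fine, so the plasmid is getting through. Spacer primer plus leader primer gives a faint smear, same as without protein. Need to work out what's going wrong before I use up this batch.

My best bet is that 45 °C is too cold for hot spring proteins. The smear matches the no-protein control, so it's background, and backbone PCR only proves plasmid recovery. Before spending more protein, I'll test the junction primers on a synthetic junction diluted into plasmid, down to about one copy per 10,000.

If that works, I'll run 10 µL reactions and check these in order:

- I'll compare 45, 55, 65 and 75 °C, centring the range on the isolate's growth temperature if known. The duplex must be long and GC-rich enough to stay annealed.
- Processing could be the block, so I'll compare the current reaction with Cas1 and Cas2 alone on a mature duplex with roughly 5-nt 3′ overhangs. If only that works, I'll revisit the PAM and Cas4. That includes trying micromolar Cas4 on the prespacer before adding Cas1 and Cas2, since separately purified Cas1 can block Cas4 in type V-A, though other systems need them together.
- I could be missing the junction, so I'll try both spacer orientations against leader and downstream primers, using 35 cycles or nested PCR.

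I'll start with 1 µM integrase, 200 nM prespacer, 5 nM supercoiled plasmid and 10 mM magnesium, then try manganese at the best temperature. Proteinase K before cleanup should release bound products.

If everything stays blank, I'll try the full leader with a little host extract, in case a factor is missing. First, though, I'll freeze the batch in single-use aliquots.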